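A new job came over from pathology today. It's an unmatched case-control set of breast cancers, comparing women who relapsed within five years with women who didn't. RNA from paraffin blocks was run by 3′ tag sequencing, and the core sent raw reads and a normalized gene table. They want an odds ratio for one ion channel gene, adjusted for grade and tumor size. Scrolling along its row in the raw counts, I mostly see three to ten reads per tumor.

Single-digit counts, all from one end of the transcript, are what catch my eye. Move the annotated 3′ boundary or treat ambiguous reads differently, and a tumor could jump from low to high. One odds ratio from the core's table would say nothing about that, and no pseudocount will change who ranks above whom.

So I want these reads counted again with another suitable pipeline and annotation. I'm recording the core's version as primary now, while I'm still blind to relapse status. For women with both values, I'll check rank and linear correlations and how many cross the median. Then I'll take each set of logged, normalized values, subtract its mean and divide by its SD. This design calls for logistic regression, fitted twice with exactly the same women and adjustments.

Pathology gets both per-SD odds ratios, their intervals and the agreement figures. If the conclusions split, I'll lead with the primary and say it's sensitive to processing. I'm extrapolating from scant evidence in conventional RNA-seq, so these counts may turn out to agree well.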